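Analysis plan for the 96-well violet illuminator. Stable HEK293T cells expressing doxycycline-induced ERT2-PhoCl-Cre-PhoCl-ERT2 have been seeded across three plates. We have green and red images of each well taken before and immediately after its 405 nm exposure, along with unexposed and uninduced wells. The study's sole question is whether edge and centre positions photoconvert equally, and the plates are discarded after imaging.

This construct can mislead when colour change is taken as evidence of recombination, because photoconverted Cre fusions may remain anchored. Our endpoint is photoconversion itself, which the images measure directly, so the construct is suitable and the standard analysis applies.

We will subtract the background measured in uninduced wells and divide each well's red gain by its initial green signal. Unexposed wells will provide the baseline. We will confirm matching imaging delays, since the red fades within minutes, and report the edge-to-centre difference with a confidence interval, treating plates as replicates.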